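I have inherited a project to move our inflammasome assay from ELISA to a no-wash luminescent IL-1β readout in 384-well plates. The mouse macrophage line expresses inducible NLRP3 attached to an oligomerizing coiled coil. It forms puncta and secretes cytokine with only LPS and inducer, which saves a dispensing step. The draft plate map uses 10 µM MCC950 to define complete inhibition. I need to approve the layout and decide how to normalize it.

That control column worries me most. The clustering that saves us a step could also make this line resistant to MCC950, probably by loosening the closed NACHT conformation that the drug holds. An intact binding site and early dispensing would not protect us, and I could end up dividing by an assay window near zero.

I will therefore normalize as 100 × treated/vehicle and run a pilot first. It will compare MCC950 at 0.1–10 µM with RRx-001 at 0.1–0.5 µM and CY-09 at 1.5–6 µM. Compounds go in half an hour before LPS and inducer, and I read about 11 hours later.

R258W cells will show whether MCC950 works on that schedule, since they are constitutively active yet sensitive. A trimerized pyrin domain line will expose doses that harm priming, survival or downstream steps.

If only MCC950 fails, and a Walker A mutation silences the fusion, the line still reports NACHT activity and just needs another reference inhibitor. Few fusions have been characterized, so my pilot has to decide this.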